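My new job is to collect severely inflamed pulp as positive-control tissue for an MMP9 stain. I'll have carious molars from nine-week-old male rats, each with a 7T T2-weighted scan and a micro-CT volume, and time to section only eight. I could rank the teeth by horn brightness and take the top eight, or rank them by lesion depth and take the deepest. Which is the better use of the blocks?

Open root apices would be the standard worry in young rats, but that applies before six weeks, and these will be nine. What bothers me more is choosing specimens from the top of a scale. That enriches for disease only if the scale climbs with disease. If healthy material already scores high and the worst material scores low, the selection throws away exactly what I want, and I never examine the rejects to find out.

Rat pulp happens to behave that way. Horns are bright in almost all sound molars and similar under moderate caries. Under deeper lesions the bright territory grows, but its peak doesn't detectably increase. Around an exposure, where inflammatory cells pile up, the signal drops, possibly because there is less free water. Those dark zones are also the only places where MMP9 staining has been found in this model. My brightest eight could all be negative, and I'd blame the antibody.

I'll go by depth, then, because a bright horn isn't evidence of even early pulpitis. On micro-CT I'll find lesions that reach the pulp, then page through the matching MRI slices for a focal dark zone at the opening. To put a number on it, I'll divide the maximum just beneath the lesion by the deep masseter maximum in that slice, keeping nearby bright pulp out of the region. I'll section through the dark zone and use CD43 and CD68 on neighboring sections to check the infiltrate.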